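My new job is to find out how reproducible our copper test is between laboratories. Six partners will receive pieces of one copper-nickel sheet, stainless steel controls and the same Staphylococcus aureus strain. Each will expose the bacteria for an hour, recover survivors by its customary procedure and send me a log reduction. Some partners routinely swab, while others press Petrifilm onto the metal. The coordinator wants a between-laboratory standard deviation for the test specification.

I should prescribe one recovery procedure for all six partners before anything is shipped. On copper-nickel, some S. aureus strains give Petrifilm contact counts that are typically several hundred times their swab counts. If ours is among them, the laboratories could differ by logs while all working perfectly, and my standard deviation would largely measure their choice of sampler.

Could the steel controls warn me? They could not, since heavily loaded steel gives nearly the same count either way. Nor can I adjust the figures afterwards, because the ratio on one product can move by orders of magnitude in half an hour.

I need replicate raw counts, the exact sampling times and the detection limits, with empty plates entered as below detection. For each replicate I will calculate log10(steel count / copper count), then estimate the within-laboratory and between-laboratory variation for that method alone. Any optional swab runs will get their own analysis. The protocol will require pressed Petrifilm at sixty minutes, and the reproducibility figure will carry that description.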